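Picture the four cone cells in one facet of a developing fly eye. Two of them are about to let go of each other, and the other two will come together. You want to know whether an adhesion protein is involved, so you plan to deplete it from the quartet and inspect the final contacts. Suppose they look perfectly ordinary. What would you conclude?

Notice that all four cells get the same treatment. Do that to Hibris and little happens. Deplete only the cells letting go, and a sizeable minority of quartets get stuck.

So make marked clones, and ask who is affected in each cluster: the parting pair, the meeting pair or the pigment pair around them? Is it one member or both? Count each arrangement separately after wild-type neighbors finish. Any that fails more often than clusters with all six cells depleted reveals a hidden effect. Run that test before you say "dispensable."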